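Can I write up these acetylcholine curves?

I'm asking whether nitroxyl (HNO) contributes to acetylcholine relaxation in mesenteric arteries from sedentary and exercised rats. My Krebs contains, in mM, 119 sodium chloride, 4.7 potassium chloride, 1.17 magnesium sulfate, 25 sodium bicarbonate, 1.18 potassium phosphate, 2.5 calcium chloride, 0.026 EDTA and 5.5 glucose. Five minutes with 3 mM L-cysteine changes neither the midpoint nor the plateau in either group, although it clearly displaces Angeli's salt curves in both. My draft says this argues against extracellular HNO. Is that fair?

Best answer:

Check the recipe for a metal chelator first. Yours lists 26 µM EDTA, so you can read these curves in the usual way.

The trouble with this experiment comes when Krebs has no chelator. Healthy rat mesenteric arteries may then relax almost normally to a real HNO donor despite millimolar cysteine added moments before, and overlapping curves tell you nothing. The suspected reason, still unconfirmed, is that trace copper turns HNO into nitric oxide (NO), which cysteine does not block. EDTA brings the inhibition back. Your Angeli's salt curves show that you had enough of it, and you have them for both groups, which matters because one group cannot vouch for another.

Go ahead with the normal analysis:

1. Fit each full curve to get its pEC50 and maximal relaxation, keeping treated and untreated rings paired by rat.
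2. Subtract the cysteine pEC50 from the control pEC50. Raise ten to that difference to get the fold shift.
3. Work out the change in maximum too. A depressed plateau would count as inhibition even with the same midpoint, and so would a rightward shift with an intact plateau.
4. Put confidence intervals on both differences, for each dilator in each group. Make sure those for acetylcholine are narrow enough to exclude an effect you would care about.
5. Present the Angeli's salt results alongside, and give the complete buffer recipe and cysteine timing.

If you also want to ask about NO, use 100 µM hydroxocobalamin for 15 minutes, with DEA/NO as a reference that should move about four- to eightfold. ODQ won't distinguish NO from HNO because it suppresses responses to both. Your present claim needs neither experiment.

Cysteine inhibited the known donor and spared acetylcholine, which argues against extracellular HNO under your conditions. Keep the sentence in your draft, including the word "extracellular".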